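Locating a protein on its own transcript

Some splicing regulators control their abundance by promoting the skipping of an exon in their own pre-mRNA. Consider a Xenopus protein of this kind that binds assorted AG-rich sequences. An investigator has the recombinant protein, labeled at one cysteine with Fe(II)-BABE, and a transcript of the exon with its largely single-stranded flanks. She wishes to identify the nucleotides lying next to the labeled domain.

The telling feature is relaxed specificity paired with unfolded RNA. A purified reaction leaves numerous secondary sites open, and cleavage from them obscures the principal contact. A cruder mixture can therefore read more clearly, presumably because competing proteins help more than scavengers hurt. A reasonable start is 9% splicing-competent nuclear extract, 1 mM ATP, 20 mM creatine phosphate, 0.1 µM transcript and about 1 µM conjugate. Because experience with this approach is limited, one probes with and without extract, retaining the condition that consistently gives greater enhancement over matched, mock-conjugated cysteine-free controls.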